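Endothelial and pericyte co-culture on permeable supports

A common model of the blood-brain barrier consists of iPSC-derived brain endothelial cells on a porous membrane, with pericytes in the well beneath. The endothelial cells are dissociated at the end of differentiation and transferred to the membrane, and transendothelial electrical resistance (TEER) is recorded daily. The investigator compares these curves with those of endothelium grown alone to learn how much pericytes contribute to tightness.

This comparison depends on how well the monoculture tolerates transfer. Include the ROCK inhibitor Y-27632 at 10 µM when plating fresh and thawed cells alike, and withdraw it after 24 hours, before co-culture begins. Otherwise, even a confluent monolayer may reach only half its attainable TEER. Because pericytes make up this shortfall, simple recovery can appear to be a doubling of barrier strength. How widely this holds is uncertain, so test each line with and without inhibitor, both alone and with pericytes. Only a gain above a strong inhibitor-treated monoculture supports further enhancement.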